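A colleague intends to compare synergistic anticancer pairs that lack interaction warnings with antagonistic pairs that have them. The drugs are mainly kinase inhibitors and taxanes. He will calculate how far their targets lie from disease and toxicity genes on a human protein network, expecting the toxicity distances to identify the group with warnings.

On STRING, those distances run backwards in most cancers: synergistic, unwarned pairs are closer to both kinds of gene. Instead, run a random walk from pooled targets (restart 0.5), and test ranked non-target genes above the curve's elbow for enrichment. Disease scores then mostly favour synergistic pairs, while general toxicity and liver scores favour warned pairs. Heart and nerve scores remain reversed.

I would reconsider if distance reliably identified warnings, at least as well as enrichment, in held-out pairs matched for synergy and class. For this comparison, he should use enrichment.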